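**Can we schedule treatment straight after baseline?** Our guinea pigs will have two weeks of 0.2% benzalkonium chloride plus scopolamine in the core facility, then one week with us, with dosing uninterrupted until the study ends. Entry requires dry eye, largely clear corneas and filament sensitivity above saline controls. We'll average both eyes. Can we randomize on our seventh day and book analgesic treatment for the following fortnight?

**Best answer:** Counting eyes as independent would be the usual objection, but averaging them avoids it.

A baseline after one week does catch the attention, since an evolving injury can be sampled before the intended state appears. These corneas are almost numb around day 10, probably from acute damage, and hypersensitive by day 21. The trouble requires a baseline taken early in the exposure.

Your seventh day is induction day 21, and your entry criteria describe the established model. Go ahead and randomize then. Book treatment for induction days 22–35, continue both agents as planned, and compare drug and vehicle groups concurrently.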